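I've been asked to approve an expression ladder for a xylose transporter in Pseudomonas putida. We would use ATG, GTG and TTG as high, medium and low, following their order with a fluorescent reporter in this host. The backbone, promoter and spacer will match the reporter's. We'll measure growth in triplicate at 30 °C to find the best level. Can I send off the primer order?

Those three labels were earned on something other than what we're studying. A standard drawn from one group builds in that group's habits, and makes outsiders seem to share them. Clinical laboratories meet this when they judge antibiotic susceptibility by one clear-zone cutoff for all staphylococci: resistant S. pettenkoferi can pass, probably because its zones are normally so large.

Our reporter sets the standard, and the transporter could be the odd species. If its “low” is really high, I could read the growth trend backwards.

I'll change the order. In E. coli, start codons can differ severalfold in strength and switch rank between genes behind identical upstream sequences, and TTG can be nearly as strong as ATG. I can only suspect this in Pseudomonas, and measuring transporter protein from the three variants should settle it. To find the best level, I'll put NNN at the transporter's own start, screen about 100 colonies for growth against the parent, and sequence, rebuild and retest the leaders.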